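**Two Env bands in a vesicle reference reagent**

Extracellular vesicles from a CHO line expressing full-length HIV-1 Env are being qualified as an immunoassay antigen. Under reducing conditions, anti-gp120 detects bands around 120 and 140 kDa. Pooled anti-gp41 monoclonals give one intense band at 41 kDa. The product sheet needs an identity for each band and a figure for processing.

**Likely cause:** The 140 kDa species is probably uncleaved gp160, which can migrate below its nominal mass. Pooled antibodies can stain free gp41 intensely while missing precursor, so listing both bands as gp120 may inflate processing by the upper band's whole share.

**Checks:**

1. Confirm that your Env carries the 2F5 epitope in the membrane-proximal external region (MPER). Probe a duplicate membrane with 2F5 at 2 µg/ml, including known gp160 and Env-free vesicles. Specific staining of the upper band without the lower supports precursor, however faint. Disregard a blank unless comparably loaded gp160 shows up.
2. Denature, reduce and digest fully with PNGase F. On an anti-gp120 blot, glycoforms merge near 60 kDa, whereas precursor adds a product near 90 kDa.
3. Seek support from GNA lectin at 2 µg/ml, which should favor mannose-rich precursor.

**Resolution:** Enter "gp120 and putative gp160" for now. Once the bands are assigned, approximate cleavage as lower/(lower + upper) from unsaturated, background-subtracted anti-gp120 signals. Evidence for this antibody failure is limited to one clone, so verify it in your material.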